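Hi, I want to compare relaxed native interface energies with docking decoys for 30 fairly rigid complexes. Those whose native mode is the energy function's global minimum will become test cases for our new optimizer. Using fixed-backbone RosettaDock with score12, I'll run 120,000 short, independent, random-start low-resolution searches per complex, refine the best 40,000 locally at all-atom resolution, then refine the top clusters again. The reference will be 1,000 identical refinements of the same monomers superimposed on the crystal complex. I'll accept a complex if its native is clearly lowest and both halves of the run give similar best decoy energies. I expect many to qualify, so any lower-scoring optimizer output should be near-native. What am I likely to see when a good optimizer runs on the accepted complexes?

Rigid complexes make fixed backbones defensible, and using the same monomers and refinement protocol removes the obvious mismatch between reference and decoys. The harder issue is whether the search can support a claim about the global minimum.

At roughly 5 Å resolution, a few hundred surface patches on each partner and about twenty rotations around their axis give a million or so poses. All-atom minima are sensitive to shifts of about 1 Å, and they multiply further with side-chain packing. The 120,000 short searches will drift toward contact, but cannot be expected to cover these minima. Moreover, the low-resolution filter can discard poses that would score very well after packing.

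Effort per basin is also unequal. The native receives 1,000 attempts from an ideal start, whereas a typical alternative receives one or none. Refining the top clusters again helps only those that already scored well. A clear native advantage could therefore reflect how thoroughly its basin was explored.

Agreement between halves does not exclude this. Two samples from the same procedure can have similar best energies while both miss rare, much deeper wells. Nor does score12 forbid such wells, since its approximate solvation and summed contact terms can favor large, incorrect interfaces. These are just what a good optimizer will seek.

I would therefore expect it to find non-native poses scoring below your best decoys and, for a substantial share of accepted complexes, below the relaxed native. Some natives may hold, but this screen cannot identify which, and a lower score will not imply a near-native structure.

I recommend treating the accepted set as provisional. Challenge it with an independent, intensive search, such as replica exchange, giving the best alternatives the same 1,000 refinements, and retain only surviving natives. Then assess your optimizer's energy and RMSD separately, counting a lower-energy, distant pose as a successful search that exposes a scoring failure.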